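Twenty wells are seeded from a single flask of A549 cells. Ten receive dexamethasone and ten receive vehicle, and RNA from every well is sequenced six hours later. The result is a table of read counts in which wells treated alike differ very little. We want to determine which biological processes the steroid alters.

Ordinarily GSEA would shuffle sample labels, but here that risks false enrichment. Sampling noise plus biological dispersion α gives variance μ + αμ², so σ/μ = √(1/μ + α). With tiny α, relative noise keeps falling as counts rise, and the score (μ1 − μ2)/(σ1 + σ2) grows at fixed fold change. A few abundant responders then dominate sets, while shuffling removes such extremes from the null. Ranks limit their influence. Therefore, estimate α and plot scores against counts. If the spread widens steadily, use unweighted preranked GSEA, cross-checking with camera for gene correlation.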